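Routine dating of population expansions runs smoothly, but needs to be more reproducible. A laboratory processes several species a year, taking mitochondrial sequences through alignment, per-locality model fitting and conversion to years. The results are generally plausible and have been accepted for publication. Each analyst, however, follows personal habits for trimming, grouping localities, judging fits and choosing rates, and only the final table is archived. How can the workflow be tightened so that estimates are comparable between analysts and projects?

Turn the workflow into one shared, version-controlled script, with the judgement calls agreed in a short protocol.

1. Fix rules for trimming, missing data, minimum sample size (say 20) and pooling localities.
2. Use one fit criterion, such as the sum of squared deviations with 1,000 bootstraps, and date only fits with supporting evidence of expansion. Inspect per-locality and pooled mismatch plots too, since fits can pass while tau follows just one of two nonzero peaks. If both recur, investigate before dating and don't average tau.
3. Keep a referenced rate table specifying per lineage or pairwise, and per year or generation. Start here, since confusing these shifts dates twofold or more.
4. Report tau and its interval alongside dates under low, central and high rates.
5. Archive sequences, alignments, locality assignments, plots, settings, seeds, software versions and reasons for exceptions.

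Then have two analysts independently rerun a published dataset. Tighten the rules wherever they disagree, and keep that dataset for testing future changes.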